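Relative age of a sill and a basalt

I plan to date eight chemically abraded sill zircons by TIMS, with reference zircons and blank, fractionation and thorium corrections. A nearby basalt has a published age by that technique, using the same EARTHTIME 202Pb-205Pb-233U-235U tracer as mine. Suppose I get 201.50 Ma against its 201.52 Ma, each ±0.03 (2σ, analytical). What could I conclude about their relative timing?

The obvious reading is that the sill and basalt are indistinguishable in age. The sill is nominally 20,000 years younger, but combining the two uncertainties in quadrature gives about ±42,000 years at 2σ, which comfortably includes zero.

What could undo this is an offset between your study and the published one, large enough to make different ages look alike. The main candidate would be tracer calibration, but both dates use the same EARTHTIME tracer, so that uncertainty cancels, as does the uranium decay constant uncertainty. Analytical errors are therefore the right ones to compare. The double Pb and double U spikes also allow instrumental fractionation to be corrected within each run, while your chemical abrasion limits lead loss and your reference zircons check for laboratory bias. Different reasonable blank or thorium assumptions might still shift a date by roughly ten or twenty thousand years. That could erase the nominal difference, but you are not inferring an order from it, and it is much too small to conceal a gap of hundreds of thousands of years.

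The straightforward reading holds. The two units crystallised at the same time within the resolution of the method, with a difference of 0.02 ± 0.04 million years. The data allow the sill to be anywhere from about 20,000 years older to about 60,000 years younger than the basalt, consistent with one magmatic episode, and they do not establish which came first.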